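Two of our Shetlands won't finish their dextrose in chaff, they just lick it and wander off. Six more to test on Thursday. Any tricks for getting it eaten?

I'd try a smaller, barely damp feed made with something they already like. A full dose of dextrose is very sweet, and it either sifts to the bottom or turns to syrup, so the mix is the likeliest problem.

- Dissolve the dextrose in a little warm water and stir it through a couple of handfuls of their usual low-sugar chaff. A handful of wheat bran or soaked unmolassed beet pulp helps carry it. Use the same recipe for all six.
- Offer that mix without dextrose daily until Thursday, so it's familiar.
- If you're giving 1 g/kg and the protocol allows, use 0.5 or 0.75 g/kg with the matching insulin cut-off.
- After the usual overnight fast, feed each pony from its own bucket, with a companion in sight and no straw to nibble, then step away.

Allow about 15 minutes, record start and finish times, and weigh any leftovers. A low insulin after a partial dose isn't reassuring, so retest your first two after a few days.

Take Karo Light corn syrup and dosing syringes as a backup. Give 0.45 ml/kg by mouth and bleed at 60 and 90 minutes, on another day if they've already eaten some dextrose. It has its own cut-offs, so for a study, use one test throughout.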